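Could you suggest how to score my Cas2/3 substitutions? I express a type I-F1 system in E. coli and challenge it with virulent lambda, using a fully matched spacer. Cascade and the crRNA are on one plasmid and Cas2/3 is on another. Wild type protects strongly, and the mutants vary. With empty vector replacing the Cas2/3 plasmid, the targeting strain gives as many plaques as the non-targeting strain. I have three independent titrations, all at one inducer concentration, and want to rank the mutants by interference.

Counts like these arise when some infecting phages escape the cell's defence and spread through the lawn, so fewer plaques mean better protection. They can mislead about Cas2/3 when Cascade binding is enough to stop the phage, as can happen with type I-F1 Cascade and M13. That situation calls for a plasmid transformation assay scored against Cascade alone.

Your empty-vector strain, however, contains Cascade and the targeting crRNA and is fully susceptible. Protection under your conditions therefore needs Cas2/3, and you can rank the mutants from the plates you have.

Calculate each titre as plaques divided by the product of plated volume and dilution. Divide the titre on each targeting strain by that on the non-targeting strain to obtain efficiency of plating. Take logarithms, and report the mean and spread of your three experiments. Values near wild type indicate retained interference, values near empty vector indicate its loss, and intermediate values indicate partial function. Treat mutants as tied when their differences fall within replicate scatter.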